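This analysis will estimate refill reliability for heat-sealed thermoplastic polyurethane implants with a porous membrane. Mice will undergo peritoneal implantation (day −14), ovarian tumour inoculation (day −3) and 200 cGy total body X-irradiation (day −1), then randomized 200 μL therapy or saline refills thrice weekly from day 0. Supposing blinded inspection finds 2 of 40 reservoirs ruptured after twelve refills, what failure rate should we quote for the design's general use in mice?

Two ruptures in 40 reservoirs is 5%, and the question is whether anything in this protocol makes that figure misleading. The implants are in place during irradiation, so damage to the polyurethane or its seal is worth considering. However, 200 cGy is only 2 Gy. Meaningful chain scission or crosslinking in these polymers takes doses in the kilogray range, and radiation sterilization commonly uses about 25 kGy, over ten thousand times your exposure. The seal is the same polymer, fused, so I would dismiss radiation weakening.

Tissue covering the membrane is more plausible. A fibrous capsule or tumour deposits could restrict outflow and raise pressure during a refill, while irradiation might somewhat dampen the host response. But the implants have had nearly two weeks to provoke that response before irradiation, and some tissue coverage is part of ordinary use. To move the true rate beyond the upper uncertainty limit of your count, another setting would have to more than triple the observed rate. Nothing here suggests that for comparable peritoneal use, although it is worth recording whether the two failures were overgrown, where they split and which refill they received.

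The denominator also matters. Dividing by 480 refills gives about 0.4%, but repeated refills of one device are not independent, and a final inspection does not tell you when it failed. The device is the appropriate unit.

I would quote a rupture rate of 5% per implant over twelve 200 μL refills (2 of 40, exact 95% confidence interval about 0.6% to 17%). State that it was measured over roughly six weeks of peritoneal implantation in irradiated, tumour-bearing mice. It is a reasonable working estimate for the design under similar refill conditions, with no correction for irradiation. It does not cover longer service, other implant sites or other failure modes such as blockage.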